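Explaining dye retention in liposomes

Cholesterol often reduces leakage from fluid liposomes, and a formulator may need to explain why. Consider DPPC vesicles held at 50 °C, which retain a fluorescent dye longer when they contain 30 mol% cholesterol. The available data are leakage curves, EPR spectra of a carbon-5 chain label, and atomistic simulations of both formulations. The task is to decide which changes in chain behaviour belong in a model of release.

Fit the order and correlation time of the unlabelled chains separately before assigning either a role in release. In fluid DPPC simulations, cholesterol greatly restricts the upper chain but hardly alters its effective time. The nitroxide's roughly twofold slowdown would wrongly suggest that sluggish segment relaxation explains retention. Conversely, a cone model with an unchanged diffusion coefficient predicts quicker relaxation, because it omits the slower diffusion that offsets confinement.

Form the unit axis u from the cross product of the two C–H bonds at sn-2 carbon 5. Average the second Legendre polynomial of u(0)·u(t) over lipids and time origins, continuing until it plateaus, and fit:

C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².

The order is S, and the effective time is wτ1 + (1 − w)τ2. Repeat for the label using its N–C bonds. If only host order changes, investigate ordering as the contributor to retention.

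This behaviour is not found consistently across laboratories and does not extend to gel phases. Confirm the host times with NMR relaxation before relying on them.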